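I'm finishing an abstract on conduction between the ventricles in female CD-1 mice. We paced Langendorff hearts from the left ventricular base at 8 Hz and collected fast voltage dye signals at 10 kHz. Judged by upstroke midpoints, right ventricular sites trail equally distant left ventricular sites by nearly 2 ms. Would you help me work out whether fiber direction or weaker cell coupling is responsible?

There may be no lag to explain. Start by overlaying unsmoothed upstrokes from both ventricles. If those on the right shoot up and then drift higher, the septum is probably showing through, which can shift midpoints by your full 2 ms. Next, reassign every activation time to the maximum derivative of the initial rise. That cuts the error approximately in half, so 1 ms left over proves little. These estimates are provisional, and unipolar electrograms can test them. Without those, give both timings and leave conduction mechanisms out of the abstract.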